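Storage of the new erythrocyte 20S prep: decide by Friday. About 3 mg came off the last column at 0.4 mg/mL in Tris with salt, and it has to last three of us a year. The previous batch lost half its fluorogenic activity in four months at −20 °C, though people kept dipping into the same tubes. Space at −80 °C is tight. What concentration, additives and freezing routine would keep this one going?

Concentrate it to about 1 to 2 mg/mL, add 10% glycerol, and snap-freeze aliquots for −80 °C. Repeated thawing at −20 °C is the likeliest reason the last batch faded, and 20S normally keeps well for a year when frozen once.

- Use a rinsed 100 kDa centrifugal concentrator, mixing between short spins.
- Aim for 20 to 50 mM Tris pH 7.5, 50 to 100 mM NaCl, 1 mM DTT and 0.5 mM EDTA, plus the glycerol. Leave out ATP and protease inhibitors.
- At 2 mg/mL you have about 1.5 mL, or 75 aliquots of 20 µL. In well-sealed PCR tubes, these fit in one 96-place rack.
- Freeze in liquid nitrogen. Thaw quickly, keep on ice and use within a week without refreezing.

If even one rack won't fit, keep the reserve in a few larger tubes at −80 °C. Every couple of months, bring one to 50% glycerol and split it among you for a non-defrosting −20 °C freezer, where it stays liquid. Keep glycerol carryover low and equal across assays.

Before Friday, compare Suc-LLVY-AMC activity in a fresh sample and a test-frozen one. Record the rate against free AMC standards and repeat quarterly, so you can tell real decay from plate-reader drift.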